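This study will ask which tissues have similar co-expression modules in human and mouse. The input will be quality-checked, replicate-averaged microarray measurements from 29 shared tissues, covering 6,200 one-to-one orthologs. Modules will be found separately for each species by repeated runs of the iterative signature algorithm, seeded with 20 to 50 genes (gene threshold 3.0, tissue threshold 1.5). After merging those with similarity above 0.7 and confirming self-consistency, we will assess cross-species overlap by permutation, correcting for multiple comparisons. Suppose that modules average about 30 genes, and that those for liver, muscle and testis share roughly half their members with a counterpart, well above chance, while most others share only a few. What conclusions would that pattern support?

The iterative signature algorithm alternates between choosing tissues in which a gene set stands out and choosing genes that stand out in those tissues. One concern is that its modules might depend on the particular 6,200 genes supplied. Each gene, however, is scored on its own profile, against a threshold set by the distribution across thousands of genes. Dropping a modest random fraction would barely move that threshold. A module of 30 genes would lose roughly six if a fifth were removed, and the rest should still identify the same tissue. Marginal modules might merge or disappear, but wholesale regrouping is unlikely. Both species also use the same ortholog list, and unstable groupings would tend to erode agreement.

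A second concern is the sharp membership cutoff. A gene scoring 3.1 in human and 2.9 in mouse counts as a mismatch despite nearly identical behaviour, and differences in probes or tissue sampling add further mismatches. These effects could appreciably lower overlap for tissues with weak signatures, but they could not manufacture strong agreement. Two random sets of 30 genes from 6,200 would share about 0.15 genes, compared with the roughly 15 seen here. Even a few shared members can exceed chance, so the corrected permutation results matter for the weaker modules too.

The pattern would support the conclusion that liver, muscle and testis have substantially conserved co-expression modules, and are the most similar between human and mouse among the tissues examined by this method. Most other modules show limited correspondence in membership, which is compatible with regulatory divergence but does not by itself establish it or imply different tissue functions. These conclusions apply to the measured one-to-one orthologs, leaving lineage-specific and duplicated genes unassessed.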